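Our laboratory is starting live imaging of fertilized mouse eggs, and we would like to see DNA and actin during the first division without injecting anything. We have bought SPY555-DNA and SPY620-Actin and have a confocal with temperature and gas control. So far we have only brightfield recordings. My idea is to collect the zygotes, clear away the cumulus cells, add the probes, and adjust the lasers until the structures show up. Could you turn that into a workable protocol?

Add one step ahead of the probes: remove the zona pellucida. Its porosity makes it seem harmless to small dyes, but zygotes are reported to label much more strongly after removal. Making up for weak staining with extra light or dye risks perturbing mitosis.

Transfer cumulus-free zygotes to acid Tyrode's in small groups. Observe them throughout, and recover them as soon as the zona has dissolved. Pass them straight through several drops of KSOM, handling them softly, as bare embryos stick and are easily damaged.

Next, give them 1.5 hours in 500 µL of KSOM containing 1:1,000 SPY555-DNA and 1:2,000 SPY620-Actin, in a humidified incubator at 37°C and 5% CO₂. Use no oil at this stage, because labeling is reportedly more reproducible without it. Wash into medium holding each probe at 1:1,500, load the chamber in that medium, and only then overlay with mineral oil. Treat these as practical values that you may need to refine.

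Choose exposures using embryos that have been through this whole preparation, and leave detector headroom for condensed chromosomes. Settings from intact spares may overexpose them. If you ever image both kinds together, pilot each, set the shared exposure on the brighter kind, and confirm that the dimmer is usable. Failing that, use separate settings. Do not read their brightness difference as biology.

Support for removal comes from a single laboratory, with no figure for either dye and no separation of zona loss from acid effects. You can measure the benefit by staining siblings both ways in parallel and imaging at the same unsaturated settings. Subtract background, then divide the zona-free intensity by the intact intensity for each channel.

Also compare mitotic timing and cleavage against unstained controls with and without zonae, to distinguish acid injury from staining or illumination damage. Where the zona must remain, accept dimmer images or inject tagged H2B mRNA.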